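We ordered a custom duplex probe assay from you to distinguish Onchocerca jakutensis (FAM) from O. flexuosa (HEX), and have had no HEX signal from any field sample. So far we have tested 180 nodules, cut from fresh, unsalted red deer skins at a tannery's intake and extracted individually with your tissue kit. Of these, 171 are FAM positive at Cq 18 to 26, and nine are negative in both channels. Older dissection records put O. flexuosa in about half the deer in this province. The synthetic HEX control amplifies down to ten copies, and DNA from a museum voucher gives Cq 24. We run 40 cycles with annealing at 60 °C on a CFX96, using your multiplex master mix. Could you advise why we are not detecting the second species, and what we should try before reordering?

Most likely your samples contain no O. flexuosa, so please don't reorder yet. Your controls show that the HEX assay works. At skinning, O. jakutensis nodules come away with the hide, while O. flexuosa tends to stay in the fascia of the back muscles, so it could be common locally yet missing from tannery skins. Collect from both hide and untrimmed carcass of 10 to 15 deer at skinning, searching from shoulder blades to sacrum and the thighs, and test those nodules separately.

Meanwhile, sequence cox1 from the nine double negatives and about ten FAM positives. Finding O. flexuosa there could indicate a local sequence variant or probe cross-reaction, which would justify a redesign. Retest the nine at 1:10 for inhibition, and spike dilute voucher DNA into a strong FAM extract. If HEX drops out, run the assays separately.

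If carcass nodules also lack O. flexuosa by sequencing, it may have declined locally or been misidentified in the older records.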